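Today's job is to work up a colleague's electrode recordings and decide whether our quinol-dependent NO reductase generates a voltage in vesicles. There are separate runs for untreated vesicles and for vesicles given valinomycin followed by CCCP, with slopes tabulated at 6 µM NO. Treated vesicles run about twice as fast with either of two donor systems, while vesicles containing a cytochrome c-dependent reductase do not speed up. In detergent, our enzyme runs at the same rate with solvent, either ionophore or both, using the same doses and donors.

Can I use the rate with both ionophores as the uncoupled rate? That goes wrong when valinomycin inhibits the reductase itself, because the lost activity offsets the gain from collapsing the gradient. Such inhibition would show up in detergent, where there is no gradient to release. Here the solubilised enzyme is indifferent to both compounds, separately and together, so the ordinary calculation stands and I have no reason to repeat the runs with CCCP alone.

I'll divide each treated slope by its untreated partner to obtain the respiratory control ratio, then report the mean and spread for each donor. The slopes already refer to one low NO concentration, so I can take them straight from the table.

The ratio comes to about 2. Agreement between donors, together with the unresponsive cytochrome c-dependent enzyme, argues against a gradient made by the donor chemistry. I'll write that turnover builds an opposing gradient and that the data support an electrogenic reaction. Whether the enzyme pumps protons, and which route they take, remain separate questions.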